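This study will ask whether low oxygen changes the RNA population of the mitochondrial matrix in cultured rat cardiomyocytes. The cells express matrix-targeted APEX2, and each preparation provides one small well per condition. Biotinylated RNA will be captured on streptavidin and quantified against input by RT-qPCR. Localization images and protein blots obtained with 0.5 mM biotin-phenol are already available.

Reusing the blot conditions could make poorly recovered transcripts appear absent, because 0.5 mM probe limits RNA yield. Increasing biotin-phenol would add off-target RNA. We will therefore load 5 mM biotin-aniline for 30 minutes at 37°C, apply 1 mM peroxide for 10 seconds, quench and extract immediately. Since the supporting evidence is confined to HEK293T cells, one preparation will first compare 0.5 and 5 mM biotin-aniline. The main analysis will use 5 mM provided that mitochondrial transcript recovery increases without falling relative to recovery of a nuclear transcript.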